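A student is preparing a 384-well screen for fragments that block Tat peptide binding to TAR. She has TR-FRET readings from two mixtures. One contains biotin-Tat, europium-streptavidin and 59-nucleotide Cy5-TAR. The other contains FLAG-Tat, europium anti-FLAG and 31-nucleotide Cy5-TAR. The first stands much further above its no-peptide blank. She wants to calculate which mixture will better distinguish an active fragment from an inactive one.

Energy transfer reports proximity, so R = emission at 665 nm / emission at 615 nm includes both bulge recognition and nonspecific association.

An inactive fragment leaves R at the uninhibited mean, U. A good inhibitor removes only the displaceable part, leaving C, which excess unlabeled Tat lets her estimate. The usable window is therefore U − C. Reserving three standard deviations at each end and dividing by that window gives:

Z′ = 1 − 3(SD of uninhibited wells + SD of competitor wells)/|U − C|.

Using the no-peptide blank for C wrongly credits nonspecific signal to the window. With streptavidin, C can stay high even at a thousandfold competitor excess. The dimmer FLAG mixture can lose most of its signal at tenfold excess.

The window must also represent the intended site, particularly since long TAR can signal without its bulge. She should require labeled bulge-deleted RNA and tagged arginine-substituted peptide to lower R toward background, and their unlabeled versions not to compete. She should then choose a passing mixture with Z′ above 0.5. That will probably be FLAG, although she must check in her own buffer.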